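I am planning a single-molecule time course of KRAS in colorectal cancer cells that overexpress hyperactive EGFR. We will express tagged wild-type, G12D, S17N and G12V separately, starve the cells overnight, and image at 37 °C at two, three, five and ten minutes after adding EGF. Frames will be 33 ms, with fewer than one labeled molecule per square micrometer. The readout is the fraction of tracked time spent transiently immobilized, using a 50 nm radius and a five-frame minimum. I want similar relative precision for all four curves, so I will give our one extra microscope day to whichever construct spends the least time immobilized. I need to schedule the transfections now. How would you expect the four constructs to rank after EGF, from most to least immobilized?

We would normally start from the idea that GTP-loaded KRAS pauses when it joins signaling complexes and nanoclusters. That puts G12V and G12D on top, wild-type rising transiently after EGF, and dominant-negative S17N last. But this treats immobilization as a measure of activation, whereas our readout counts any pause lasting about 5 × 33 = 165 ms, whatever holds the molecule.

Could S17N be held by something else? It binds nucleotide poorly and inhibits signaling by sequestering exchange factors such as SOS. With overexpressed, hyperactive EGFR, we should have abundant Grb2-SOS on slowly moving receptor clusters. Wild-type KRAS leaves the catalytic site once it loads GTP, while S17N could stay attached, though labs report mixed results on whether this makes it more immobilized. Sparse labeling doesn't tell us total expression, so excess S17N might saturate those sites, but we cannot assume it will be the mobile control.

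Could wild-type then overtake the oncogenic mutants? Starvation may not silence this receptor, and EGF should drive both SOS encounters and GTP loading, so it might approach them at its peak. Still, it remains sensitive to GAPs, while both G12 mutants should stay largely active throughout. G12V hydrolyzes GTP more slowly than G12D, giving us a weak reason to put it higher.

Could chance pauses flatten everything? At a typical 1 µm²/s, free displacement over that window is about √(4 × 1 × 0.165) ≈ 0.8 µm, far beyond 50 nm, so we can dismiss that.

Averaged over the time course, our working order should be S17N, G12V, G12D, then wild-type, with the extra day scheduled for wild-type. We can be moderately confident that S17N will be substantially immobilized, less sure that it leads, and should regard the G12 pair as nearly tied. Because SOS trapping here is an inference, let's put the extra day last and transfect a backup S17N dish in case the first curves put it lowest.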